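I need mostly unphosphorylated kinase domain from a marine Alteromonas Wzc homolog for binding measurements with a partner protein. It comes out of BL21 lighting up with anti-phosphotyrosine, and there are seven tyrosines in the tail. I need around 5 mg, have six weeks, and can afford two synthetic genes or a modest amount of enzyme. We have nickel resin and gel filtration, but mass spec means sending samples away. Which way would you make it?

I'd coexpress the wild-type domain with the phosphatase Wzb. That preserves the tail tyrosines and ATP site, either of which your partner might need.

1. Order untagged Wzb from your strain's cluster in a compatible vector, and spend the second gene on a Walker A lysine-to-methionine kinase as a backup.
2. Grow 2 to 4 L of each, inducing at OD 0.6 with 0.2 mM IPTG overnight at 18°C. Check solubility in small cultures first.
3. Purify on nickel in HEPES or Tris with 300 mM NaCl and 10% glycerol, washing thoroughly. Avoid phosphate and vanadate, which inhibit Wzb, then gel filter to remove remaining phosphatase.
4. Blot against a dilution series of your current prep. A signal below the 5 to 10% dilution is a reasonable target. Send one final sample for intact mass, since blots are only semiquantitative.

If phosphorylation persists, subclone Wzb with a tag, purify it, and treat the kinase at about 1:20 for a few hours at room temperature before gel filtration. If that isn't working by week four, use the lysine mutant, which should be essentially unphosphorylated but may bind nucleotide poorly. I'd skip the seven-phenylalanine version because it alters a possible binding surface. Tail tyrosine hydroxyls can also help hold Wzc subunits together, so that version might dissociate like the phosphorylated protein you're trying to avoid.

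Keep ATP away from the wild type or it will rephosphorylate, and use ADP if needed. Unphosphorylated Wzc domains can oligomerize, so keep the earlier gel filtration fractions too.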